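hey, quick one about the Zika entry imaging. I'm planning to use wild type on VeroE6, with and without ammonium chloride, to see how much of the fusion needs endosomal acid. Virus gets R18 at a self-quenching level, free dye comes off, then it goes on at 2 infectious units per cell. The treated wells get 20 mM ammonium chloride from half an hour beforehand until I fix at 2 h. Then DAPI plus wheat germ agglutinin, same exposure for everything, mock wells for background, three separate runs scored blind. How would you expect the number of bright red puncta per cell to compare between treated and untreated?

I'd expect clearly fewer bright red puncta per cell with ammonium chloride, probably a large drop, though not all the way to mock.

R18 brightens when it dilutes from the viral envelope into the endosomal membrane. Zika's E protein needs low pH to drive that fusion, and 20 mM ammonium chloride raises endosomal pH within minutes. Since you keep it on until fixation, virus should still bind and enter endosomes but mostly stay quenched and dim. Some residual spots are normal, from incomplete quenching or slow dye transfer without fusion.

I did wonder whether that much dye would hurt infectivity. It can cost some titre, but both conditions get the same labelled prep, so losing active particles would mainly lower the counts. To mislead you, the dye would have to change the fusion trigger itself, and there's little reason to expect that.

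Use one brightness threshold throughout, subtract mock, and calculate treated over untreated for each run. The fractional drop is your approximate measure of acid-dependent fusion.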